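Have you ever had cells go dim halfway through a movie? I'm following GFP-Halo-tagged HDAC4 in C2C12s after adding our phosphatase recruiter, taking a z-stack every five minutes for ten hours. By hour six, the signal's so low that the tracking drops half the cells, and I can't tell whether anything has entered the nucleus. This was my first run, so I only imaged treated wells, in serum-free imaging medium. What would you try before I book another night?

My best bet is photobleaching, since you've taken over 70 stacks by hour six. Compound-induced degradation comes next, as chloroalkane recruiters can deplete some Halo fusions without dephosphorylating them, followed by serum withdrawal or focus drift. You can separate these in a day.

1. Test bleaching by taking 72 stacks back to back on untreated cells. If they fade similarly, use three to five planes every 15 minutes, lower the excitation and bin 2 × 2.

2. Leave cells in the dark for six hours with compound or DMSO, with and without serum, then image once and blot for the fusion. Loss only with compound suggests degradation, so try a lower dose or shorter treatment. If it still fades with no fall in the ratio of phospho to total HDAC4, consider another tag pair, such as dTAG and bromoTAG bridged by the non-covalent compound BDPIC.

3. If the signal falls only without serum, use phenol red-free medium with your usual serum. I'd do that anyway, because starvation pushes C2C12s towards differentiation and can itself move HDAC4.

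4. Check whether the sharpest plane wanders out of your existing stacks. If so, use hardware autofocus and let the plate warm on the stage first.

For the next movie, include DMSO wells and a treated field imaged only at the start and end. Track on a low dose of far-red nuclear dye so dim cells aren't dropped, and measure the nuclear to cytoplasmic GFP ratio after background subtraction. A well with 10 nM leptomycin B will show you what real nuclear accumulation looks like.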